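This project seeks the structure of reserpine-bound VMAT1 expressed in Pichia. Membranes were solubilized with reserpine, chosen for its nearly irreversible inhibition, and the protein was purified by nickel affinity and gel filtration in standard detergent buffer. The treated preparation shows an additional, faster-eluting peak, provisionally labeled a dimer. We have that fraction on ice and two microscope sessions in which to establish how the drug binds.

The primary sample will receive reserpine again after purification. Persistence in energized membranes does not guarantee occupancy after extraction and drug-free columns, whereas purified transporter may bind without a proton gradient.

1. We will split the fraction, incubate half with 100 µM reserpine in molar excess for two hours on ice, and give half solvent alone.

2. We will withhold the dimer assignment pending inspection of color, gel bands, and mass spectra searched against Pichia proteins. A captured host complex could produce this peak with the pocket empty.

3. If a homogeneous partner aids alignment, we will keep it and retain both doses. Colocalization, co-immunoprecipitation, and comparison with partner-free structures will test its relevance and any distortion.

4. Each half will get one session. Modeling of the solvent control will start from an empty, lumen-facing state, and reserpine will be built only into convincing density.

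This approach rests on one related protein, and findings differ among labs. Comparing pocket density and conformation between our maps will check whether it applies.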